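What does a sample do while nobody is working on it? Leave the drug lomitapide for an hour with the crude cell membranes that carry its target enzyme, and its inhibitory effect can vanish, possibly because other enzymes in the mixture destroy it. A good inhibitor then looks useless.

Brain tissue is no more patient. Its enzymes chop up signalling peptides until it freezes, and probably resume when slices thaw, so chemical maps show too few intact peptides and too many fragments. Heating the fresh tissue stops this. In both cases, the thing of interest dwindles before it can be recorded.

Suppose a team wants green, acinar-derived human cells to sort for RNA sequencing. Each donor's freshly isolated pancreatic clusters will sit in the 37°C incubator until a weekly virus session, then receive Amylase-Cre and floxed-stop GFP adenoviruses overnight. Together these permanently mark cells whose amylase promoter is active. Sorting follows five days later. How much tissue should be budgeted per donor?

That budget depends on a wait of up to a week, with nothing holding the material steady. Here the perishable item is the cells' identity. Warm acinar cells rapidly become duct-like, and the promoter needed for marking fades as the drug and peptides do, though by a different mechanism. After a warm week, expect under 5% to label. Donors would seem to differ merely because they arrived on different days.

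Heat treatment is no help with cells that must live. Fortunately, cold preserves their acinar state while still allowing adenoviral transduction. On isolation day, add each virus at 100 infectious units per cell in cold, serum-free medium and leave overnight at 4°C. Then wash and culture at 37°C with 5% serum for five days. This labels nearly 30%, more than a warm night does. If the weekly session is unavoidable, store the cells cold with serum and expect 20–25%. Budget at least five cells for every green one needed, plus culture and sorting losses.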